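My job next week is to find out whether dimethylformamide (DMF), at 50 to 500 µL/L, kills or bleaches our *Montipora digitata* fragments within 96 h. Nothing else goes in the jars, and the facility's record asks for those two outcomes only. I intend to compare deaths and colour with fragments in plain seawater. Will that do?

These data come from inspecting each fragment for living tissue and matching it to a colour card. They would mislead me if I took them to mean that the coral has no response to DMF, since a clone of this species is known to eject mesenterial filaments in it while staying alive and pigmented. But my question is only about death and bleaching within four days, and I'm observing both directly. Whatever ejection means, it can't change that answer. I'll run the comparison as planned and report those two outcomes.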